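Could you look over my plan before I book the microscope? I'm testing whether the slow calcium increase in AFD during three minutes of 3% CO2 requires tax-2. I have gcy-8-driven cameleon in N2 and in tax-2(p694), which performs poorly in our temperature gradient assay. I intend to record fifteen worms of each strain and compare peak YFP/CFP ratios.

Add the null tax-2(ot25), and measure the dip, late rise and removal spike separately. Despite its behavioral defects, the promoter allele p694 enhances the rise, whereas the null loses it, so your pair would suggest that TAX-2 is unnecessary. Neither silences AFD entirely, and peak ratios mostly report the spike.

For the rise, use (Rf − R0)/R0, taking Rf from the pulse's final 30 seconds and R0 from the 30 seconds before onset. Because gcy-8 is weaker in the null, keep and genotype dim worms, lengthen exposures, and image controls identically.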